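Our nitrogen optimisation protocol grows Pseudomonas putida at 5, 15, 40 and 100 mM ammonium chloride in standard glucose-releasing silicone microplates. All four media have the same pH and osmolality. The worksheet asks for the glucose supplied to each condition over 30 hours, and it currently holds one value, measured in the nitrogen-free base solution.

1. Replace the shared value with a cell-free calibration in each medium. Measurable delivery falls as ammonium rises, settling near half above about 20 mM, so the base solution overestimates the two richest conditions roughly twofold.
2. Harvest three fresh wells per medium at several times through 30 hours, using weight loss to correct for evaporation.
3. Fit glucose mass = slope × time + intercept for each, because the early burst also counts.
4. Enter each 30-hour value separately. Halving everything would misstate the lower concentrations, where delivery is still changing.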